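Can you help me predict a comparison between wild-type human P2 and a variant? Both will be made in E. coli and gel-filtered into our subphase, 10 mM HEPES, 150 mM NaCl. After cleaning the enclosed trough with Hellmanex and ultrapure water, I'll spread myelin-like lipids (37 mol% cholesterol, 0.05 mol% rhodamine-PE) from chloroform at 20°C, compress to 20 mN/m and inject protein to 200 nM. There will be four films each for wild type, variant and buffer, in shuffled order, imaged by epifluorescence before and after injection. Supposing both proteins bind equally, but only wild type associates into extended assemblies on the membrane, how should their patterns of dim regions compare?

Let's follow a P2 molecule into the trough. It leaves gel filtration in the same buffer as the subphase, so injection brings no salt or solvent shock. Over minutes, this small cationic protein reaches the film and binds anionic lipids, and at 20 mN/m it can partly insert. Wild type then joins its neighbours in extended assemblies that can displace labelled lipid, while the variant stays dispersed. At 0.05 mol%, the dye should neither reorganise the film nor appreciably quench itself.

We might wonder whether leftover Hellmanex or a copurifying surfactant could create dim networks instead. It would have to cover a visible share of the surface and do so specifically in wild-type runs. Trough residue would appear before injection or in buffer films, and shuffling spreads it across conditions. Gel filtration removes most free small contaminants, and both proteins share the same preparation route. An impurity is therefore an unlikely explanation for a consistent difference.

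While the protein arrives, the film is also exposed to air and light, which can oxidise cholesterol and unsaturated lipids and shift the domains. With little dye, an enclosed trough and similar waits, we expect modest drift shared by all three conditions, rather than networks peculiar to wild type.

We should therefore expect wild type to give more extended, connected dim regions, probably strands or networks linking the existing lipid domains, wherever its assemblies reach optically resolvable size. The variant should leave mostly separate, rounded domains, although its binding may change their size or number, and buffer films should stay close to their starting pattern. Connectivity is the best comparison, since equal binding can produce quite different patterns without a large difference in total dim area.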